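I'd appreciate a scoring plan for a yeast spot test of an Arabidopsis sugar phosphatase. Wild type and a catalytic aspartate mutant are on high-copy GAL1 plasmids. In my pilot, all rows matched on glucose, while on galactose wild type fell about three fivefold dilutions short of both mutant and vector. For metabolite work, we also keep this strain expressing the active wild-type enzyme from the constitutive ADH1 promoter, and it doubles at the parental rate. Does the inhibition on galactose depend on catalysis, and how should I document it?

Use the standard comparison on galactose. That reading becomes unreliable when an enzyme is so potent that leak from repressed GAL1 already inhibits cells, and induction makes even its weakened mutant inhibitory. In such cases the useful contrast may lie on glucose. Your cells, however, grow normally with active enzyme expressed from ADH1, which supplies far more than repressed GAL1 does. This phosphatase needs heavy expression to cause trouble, and your pilot agrees.

1. Pick at least three fresh, independent transformants each of wild type, mutant and vector, and grow them in selective glucose medium.
2. Wash the cells, bring each suspension to an OD600 of 1.0 and make a fivefold series.
3. Place 4 µL of each dilution on selective glucose and galactose agar, keeping all three constructs together on every plate.
4. Incubate at 30°C for three to five days, and photograph replicates at the same age.
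5. Check that the glucose rows still match. Here they serve as an ordinary check that similar numbers of viable cells were spotted.
6. On galactose, count the dilution steps separating each construct from the vector. The approximate difference is five raised to that count, so three steps correspond to about 125-fold. Describe this as roughly a hundredfold, given how coarse spots are.
7. Induce liquid cultures briefly and compare the two proteins by immunoblot. This excludes the possibility that the mutant is harmless simply because it is unstable.

If the pilot pattern repeats and protein levels are similar, report that growth inhibition on overexpression depends on catalytic activity. Show the two plates side by side with the blot, and state how many transformants you examined. The mutant already grows like the vector at full induction, so you have no need for a promoter titration or an additional active-site mutation.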